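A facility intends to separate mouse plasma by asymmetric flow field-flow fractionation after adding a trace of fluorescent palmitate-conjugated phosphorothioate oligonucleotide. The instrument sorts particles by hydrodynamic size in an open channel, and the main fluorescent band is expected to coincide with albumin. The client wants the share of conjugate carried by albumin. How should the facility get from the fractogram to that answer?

Compare normal with verified albumin-free plasma, then add albumin back. The need for this follows from how the band forms.

At trace concentration, carrier i holds an amount Bᵢ = F × Sᵢ/Kdᵢ, where F is free conjugate and Sᵢ is binding-site concentration. Writing wᵢ = Sᵢ/Kdᵢ, its equilibrium share is

fᵢ = wᵢ/(1 + Σw).

A size separation pools all similarly sized carriers. If complexes survive the run,

band fraction = (w_albumin + w_others)/(1 + Σw),

where "others" means other albumin-sized proteins. One area cannot separate those two terms. Setting w_albumin to zero also shrinks the denominator, so the band stays dominant if w_others outweighs the remaining terms. By size exclusion, the conjugate can indeed remain mainly at 60–80 kDa in knockout mouse plasma, possibly on histidine-rich glycoprotein or transferrin.

Measure Kd for those proteins, albumin and lipoproteins, and use w as a rough shortlist, updating concentrations for albumin-free plasma. Run the paired plasmas with free-probe and unconjugated controls. A shift reversed by albumin points to albumin, whereas persistence calls for depleting and restoring other candidates. Until then, give the client the area as a "60–80 kDa complex."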